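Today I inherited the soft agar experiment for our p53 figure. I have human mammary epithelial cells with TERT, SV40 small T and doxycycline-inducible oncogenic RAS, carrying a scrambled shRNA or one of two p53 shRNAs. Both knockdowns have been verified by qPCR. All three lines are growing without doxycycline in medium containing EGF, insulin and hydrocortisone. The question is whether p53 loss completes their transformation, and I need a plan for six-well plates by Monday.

Above all, I must plate with doxycycline but without EGF, insulin or hydrocortisone, and wait three days before restoring them. With constant supplements, my scrambled cells could make enough colonies to bury a real p53 effect.

On Monday I will wash the cells in unsupplemented medium and use that medium, plus doxycycline, for the 0.6% base, the 0.35% cell layer and the overlay. On Thursday every well gets the same volume of complete medium with doxycycline. I will repeat that feed every two to three days and count around day 21.

Three days is only a working figure from one tamoxifen-activated system, and doxycycline may need different timing. I will therefore run continuously supplemented and uninduced wells alongside, and use adherent cultures to check RAS induction and survival without supplements. I am looking for few scrambled colonies and many with each hairpin. High controls would send me looking for stray growth factors and a longer withdrawal, while empty plates would call for a viability check and a shorter one.

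If the lines separate, my legend will specify p53-dependent colony formation after transient supplement deprivation.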